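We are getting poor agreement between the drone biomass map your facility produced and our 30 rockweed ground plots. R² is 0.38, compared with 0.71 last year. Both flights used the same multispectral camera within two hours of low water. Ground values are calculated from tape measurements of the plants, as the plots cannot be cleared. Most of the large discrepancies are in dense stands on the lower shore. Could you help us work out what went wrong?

My best bet is that water covered some of the lower shore during this year's flight. Two hours from low water can mean very different levels on different days, and even shallow water absorbs enough near infrared to make dense rockweed look sparse. Compare image timestamps with tide gauge records for both flights, then plot the residuals against plot elevation. If the map reads low below a particular height, mask that zone and refit. Recovering it would take another flight, ideally within 30 to 45 minutes of a spring low.

Next is index saturation. Rockweed lies in piles when exposed, and NDVI barely changes once the rock is covered. This would matter more if the stands have thickened since last year. Plot the index against ground biomass for both years. A plateau even among fully exposed plots points to saturation. A red edge index may help, but the densest stands may need ground estimates.

Third, the ground values could be off. If your equation uses length times circumference squared, a 10% change in girth from tape tension shifts weight by about 20%, and large plants may exceed the calibration range. Check for a change of crew, and have two people independently remeasure five bad plots and five good ones. If permitted, measure and weigh 15 to 20 large plants outside the plots to test the equation. Look also for mussels bound among the shoots, which inflate maximum girth. If the bad plots are fouled, calibrate a new equation using girth 2 to 3 cm above the holdfast, since pulling the shoots apart breaks them.

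Finally, check alignment. Long fronds can lie a metre from their holdfasts, so the camera and crew may be measuring different plants. Verify the plot positions and see whether a wider extraction window improves the fit.

Start with the tide and saturation checks, which need no fieldwork. Compare RMSE too, since a narrower biomass range alone can lower R². If the lower shore cannot be rescued, use the map for bed area there and multiply by mean ground biomass for that zone.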